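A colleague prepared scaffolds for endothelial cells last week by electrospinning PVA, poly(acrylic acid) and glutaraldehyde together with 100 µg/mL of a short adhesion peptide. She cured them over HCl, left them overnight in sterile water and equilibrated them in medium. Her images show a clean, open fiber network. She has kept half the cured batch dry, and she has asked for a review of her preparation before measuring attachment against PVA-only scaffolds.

Soaking in water is the customary way to clear acid, but here it also extracts the peptide, which curing does not anchor. Expect the washed scaffolds to perform like the controls, however good they look. She should use the dry half, placing it directly in corrosive 1 M NaOH for 12 hours at room temperature, and then wash with medium until the pH settles at that of fresh medium. Controls need the same handling. This order retains peptide without additional coupling, whereas treating the already washed pieces cannot bring back what they have lost.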